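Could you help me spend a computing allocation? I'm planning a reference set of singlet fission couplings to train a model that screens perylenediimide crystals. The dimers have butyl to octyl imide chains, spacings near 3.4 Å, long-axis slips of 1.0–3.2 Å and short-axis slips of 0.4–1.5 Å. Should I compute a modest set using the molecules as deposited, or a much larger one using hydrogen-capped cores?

Take a look at what the larger set discards. You would be simplifying each partner separately, then computing something that arises between them. A group that hardly matters to its own molecule can still touch the next one, and deleting it removes whatever that contact contributes.

Your dimers slipped about 2.7–3.2 Å lengthwise and 0.4 Å sideways are the vulnerable ones, because chain hydrogens there lie over the neighbouring π core. Probably through these contacts, chains can change the coupling up to about twofold while barely moving excitation energies. The change can go either way, so your model could learn a false ranking that no rescaling would repair.

Start with the modest set, then. To stretch the allocation, inspect each intact dimer and trim only beyond the contacting atoms, keeping at least ethyl in its crystal orientation. Methyl is too short. Compare the trimmed and full couplings at one cheap level for every packing with contacts, and lengthen the cap where they disagree. Save hydrogen caps for approximate values in dimers whose chains stay clear.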